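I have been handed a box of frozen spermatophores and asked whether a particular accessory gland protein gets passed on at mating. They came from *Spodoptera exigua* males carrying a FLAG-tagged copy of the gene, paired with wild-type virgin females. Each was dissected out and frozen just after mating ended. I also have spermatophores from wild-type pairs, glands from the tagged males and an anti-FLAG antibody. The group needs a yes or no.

My first thought is whether anything from the female could pass for the male's protein. With an antibody against the native protein, or an untargeted protein survey, it could, since rinsing may leave her secretions behind. I would then want fresh pairs, parted at five minutes, so that each male could complete his spermatophore away from his mate.

But only the males carry the tag. A wild-type female cannot make the tagged protein, however much of her material clings to the sample. The box I have will do.

I will extract on ice with protease inhibitors and blot several spermatophores individually. Tagged glands will be my positive control, and spermatophores from wild-type pairs will show nonspecific binding to material from either sex. A reproducible band confined to the tagged samples means that the protein, or a tagged piece of it, was transferred.

A smaller band would suggest cleavage without telling me whose enzyme was responsible. A blank lane would be less decisive, because processing might remove the tag. I can start the extractions today.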